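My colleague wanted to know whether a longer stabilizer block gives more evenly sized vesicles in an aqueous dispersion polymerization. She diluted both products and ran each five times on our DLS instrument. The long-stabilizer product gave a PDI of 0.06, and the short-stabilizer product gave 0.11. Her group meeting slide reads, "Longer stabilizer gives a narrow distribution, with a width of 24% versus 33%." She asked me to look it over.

The slide should list the z-averages and PDIs and leave uniformity open. Those percentages are square roots of PDI, which can overstate or understate the real spread, so no correction factor rescues them. DLS underweights small objects, reacts strongly to aggregates and cannot recognize shape. Even five identical readings could put these products in reverse order.

To support the claim, she should first inspect both by TEM, looking especially for small spheres that scattering would miss. She should then collect small-angle X-ray patterns near 1% w/w, extending below the first minimum at q ≈ π/R, with R measured to the membrane's center. Several fringes would suggest uniform vesicles.

The number for the slide is σR/R, the relative standard deviation of the radius, from a vesicle fit with independent Gaussian distributions of radius and wall thickness. That fit should account for instrumental smearing and hold the stabilizer's radius of gyration at √(contour length × Kuhn length/6). A spread around 15% would justify "relatively narrow." If X-ray access is unavailable, she can size several hundred vesicles per product, preferably by cryo-TEM.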